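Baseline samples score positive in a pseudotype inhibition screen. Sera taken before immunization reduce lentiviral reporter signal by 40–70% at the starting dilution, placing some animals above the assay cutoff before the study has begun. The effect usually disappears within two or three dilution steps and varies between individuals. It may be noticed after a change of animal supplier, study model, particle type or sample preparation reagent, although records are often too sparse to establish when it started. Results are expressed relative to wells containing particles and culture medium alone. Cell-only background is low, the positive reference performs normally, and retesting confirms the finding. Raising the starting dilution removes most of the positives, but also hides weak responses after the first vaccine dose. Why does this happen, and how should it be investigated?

The likeliest cause is nonspecific inhibition by concentrated serum, which is scored as neutralization because your reference wells contain no test serum. Rapid loss with dilution fits this, and a potent positive reference is diluted too far to reveal it.

Take six to eight baseline sera spanning the effect, plus a few weak post-dose sera. Titrate them against your pseudotype and the same backbone bearing an unrelated envelope, such as VSV-G or amphotropic MLV, with a parallel viability plate. If the animals are ferrets, start with RdPro, a modified RD114 envelope, and check that it stays flat. Ferret sera can neutralize VSV-G nonspecifically even after the treatments below, so a drop in that control need not mean general inhibition. Consider these causes in order:

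1. Complement or other innate inhibitors may block entry. Compare aliquots before and after 56°C for 30 minutes, which removes complement activity. For influenza HA, inhibitors can be heat stable, so incubate one volume of serum with three of receptor-destroying enzyme (RDE) overnight at 37°C, then heat inactivate.
2. Preparation reagents may carry over. Residual RDE strips cell receptors, and anticoagulants can reduce transduction. Process buffer alongside the sera. If it inhibits, change the reagent or extend RDE inactivation to 60 minutes.
3. Serum may affect the cells or readout. Both pseudotypes will fall, with reduced viability if it is toxic. Replace the medium after four to six hours, remove it before lysis, and avoid hemolyzed samples.
4. Some animals may have real antibody. Suspect this if inhibition is specific to the target envelope, survives treatment and clusters by supplier. Confirm by ELISA or IgG depletion, and prescreen future animals.

For the next run, normalize to pooled, confirmed negative serum from the same species, identically treated and matched at each dilution. Because individuals vary, also run each animal's pre-bleed beside its later samples. Reset the cutoff using 30 to 50 negatives, and spike in a little positive serum to check that weak responses remain detectable at your original starting dilution.

If background persists, require a fourfold rise over baseline or test purified IgG for the first-dose samples. Record suppliers and reagent lots from now on so that any recurrence can be traced.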